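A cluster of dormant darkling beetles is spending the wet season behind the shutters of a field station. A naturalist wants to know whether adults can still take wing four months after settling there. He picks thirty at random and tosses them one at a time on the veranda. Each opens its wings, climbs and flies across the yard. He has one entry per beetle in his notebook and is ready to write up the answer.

Start by working out what can produce each entry. An observed flight requires both ability and a response, so the expected fraction flying equals the fraction able multiplied by the chance that an able beetle responds. When dormant beetles ignore tossing, that chance approaches zero and conceals their ability. A wet tile surrounded by water is then useful for provoking escape. Here, however, every tossed beetle flew, so both factors equal one in this sample and nothing was concealed. Keep the toss test and report that all tested adults could fly.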